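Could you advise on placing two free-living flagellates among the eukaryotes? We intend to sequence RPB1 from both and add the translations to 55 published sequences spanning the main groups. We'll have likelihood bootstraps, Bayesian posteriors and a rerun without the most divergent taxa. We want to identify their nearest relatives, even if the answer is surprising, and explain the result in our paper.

Plan on examining other genes too. Slowly evolving RPB1 sequences can form an unexpected, strongly supported clade that outlasts the removal of divergent taxa, so your rerun cannot validate a surprise.

First, seek any surprising group in genes where its members aren't especially slow, and look there for shared indels or intron positions. Second, take the shortest-branched RPB1 per lineage and count unique changes at otherwise invariant sites, admitting suspect members singly to prevent masking. Similar counts are ties. If every member is among the slowest, put no faith in the support values.

Why such clades form is unsettled. One untested idea is that faster lineages attract each other, leaving slow ones united by ancestral residues. Yet equally slow sequences can fall outside the clade, and parsimony, normally the most vulnerable to rate artifacts, can support it weakly. The members might instead share derived residues through kinship, lateral transfer or convergence. Your counts won't distinguish these possibilities.

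The decision is the same under each explanation. Claim a surprising placement if evidence beyond RPB1 backs it, and otherwise report it as unresolved.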